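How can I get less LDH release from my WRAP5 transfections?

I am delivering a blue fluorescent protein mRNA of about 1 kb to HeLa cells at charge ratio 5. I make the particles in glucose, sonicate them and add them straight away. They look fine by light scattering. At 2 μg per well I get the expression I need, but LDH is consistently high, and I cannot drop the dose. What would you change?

Put your next batch, fully mixed, in the fridge at 4 °C for about a month before using it. Adding particles straight away feels like good practice, but they may be at their harshest then. With one to three months of storage, the identical recipe can cause very little membrane damage while still expressing well. The evidence is narrow, so run a freshly mixed control from the same stocks on the same plate and blot. Stay with the refrigerated batch if LDH goes down and your band remains strong enough.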